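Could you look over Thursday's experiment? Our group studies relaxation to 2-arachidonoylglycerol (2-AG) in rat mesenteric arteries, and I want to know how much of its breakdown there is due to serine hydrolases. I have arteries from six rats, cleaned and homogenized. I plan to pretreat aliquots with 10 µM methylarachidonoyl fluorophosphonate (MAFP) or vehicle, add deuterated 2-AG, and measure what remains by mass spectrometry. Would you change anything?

Keep the 10 µM MAFP. That concentration would be a concern in contracted artery segments, where MAFP above about 30 nM can reportedly lower tone by itself and mimic an enhanced response to 2-AG. Your arteries are homogenized and your readout is remaining substrate, so there is no tone to lose. A generous concentration suits your aim of blocking hydrolysis thoroughly.

1. Divide each homogenate into aliquots containing equal protein, and preincubate them with MAFP or matched vehicle for the same time.
2. Add 1 µM deuterated 2-AG and incubate for 20 minutes. Include a time-zero sample and a tube without tissue to show the starting amount and any nonenzymatic loss.
3. Stop the reactions with cold organic solvent and extract the lipids.
4. Measure labeled 2-AG and 1-AG together, since isomerization would otherwise look like breakdown.
5. Calculate percentage remaining as 100 × final amount/starting amount, and compare treatments within each rat.

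Expect little substrate to survive with vehicle. The amount that MAFP preserves reflects several hydrolases, including monoacylglycerol lipase, which fits the question you are asking.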